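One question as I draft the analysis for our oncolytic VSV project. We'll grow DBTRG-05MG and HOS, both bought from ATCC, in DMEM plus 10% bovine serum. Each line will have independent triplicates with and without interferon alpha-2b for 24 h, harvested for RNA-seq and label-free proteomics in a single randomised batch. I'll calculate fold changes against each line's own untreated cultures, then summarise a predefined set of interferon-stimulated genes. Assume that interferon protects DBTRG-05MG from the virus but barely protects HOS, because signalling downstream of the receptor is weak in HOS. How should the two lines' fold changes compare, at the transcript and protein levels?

Both measurements report abundance relative to each line's own baseline, so it is worth asking whether anything besides signalling could set the ratio. High resting expression of interferon-stimulated genes in DBTRG-05MG could compress its fold changes, while a near-zero baseline in HOS could magnify a feeble response. To reverse the order, though, DBTRG-05MG would need to be close to fully induced already. That fits poorly with added interferon giving it substantial protection. Showing untreated abundances beside the ratios will reveal any individual genes affected.

Proteomics can also hide induction, because proteins such as MX1 and the IFITs may be undetectable before treatment. Dropping those with missing values would discard the strongest responders, and imputation would make their ratios arbitrary. Report them separately as detected only after treatment. This affects the size of the difference more than its direction.

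Mislabelled or overgrown stocks would attach the responses to the wrong cells, but that needs a swap or substantial takeover. With ATCC stocks and distinct interferon phenotypes, nothing suggests either, and routine authentication is enough. If signalling really were equal in the two lines, you would see broadly similar induction across the gene set, which your design can readily distinguish from a weak HOS response.

Expect clearly larger fold changes in DBTRG-05MG at both levels. As a rough guide, responsive transcripts such as MX1, IFIT1, ISG15 and the OAS family should rise tenfold to a hundredfold or more, with their proteins generally rising less, from severalfold to tens of times. HOS should show small transcript increases and little protein change, although some sensitive genes may still respond. Twenty-four hours is long enough for the proteins to accumulate, so the two datasets should agree on the ranking. Test the line-by-treatment interaction on the log scale for your predefined set.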